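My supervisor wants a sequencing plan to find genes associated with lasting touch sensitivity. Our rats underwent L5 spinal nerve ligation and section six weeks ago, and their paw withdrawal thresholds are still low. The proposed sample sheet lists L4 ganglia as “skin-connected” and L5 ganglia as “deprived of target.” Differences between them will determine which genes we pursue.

I cannot justify that second label from thresholds. Severed L5 fibers can skirt the tie in a nearly transparent strand and return to the paw by weeks three to four. Both ganglia might therefore contain neurons reporting touch, which would muddle our gene selection. I will request new rats, inject DiI into the paw just after transection, and examine their L5 ganglia at six weeks. Labeled neurons would indicate reinnervation with our surgery. Meanwhile, I will inspect beneath each knot microscopically at harvest and label the current L5 samples “injured, connection unverified.”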